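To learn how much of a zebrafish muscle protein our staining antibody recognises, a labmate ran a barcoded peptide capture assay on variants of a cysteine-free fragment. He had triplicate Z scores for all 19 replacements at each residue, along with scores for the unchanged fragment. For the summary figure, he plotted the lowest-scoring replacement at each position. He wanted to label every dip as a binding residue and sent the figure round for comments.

These scores come from counting barcodes on captured peptides, so they reflect anything that alters recovery. A lone cysteine usually depresses recovery even far outside the epitope, although dimerisation might seem likely to help. Other flanking replacements scatter widely in both directions. Plotting minima therefore creates misleading dips.

He should show all replacements and label only positions where most destroy binding. The cysteine pattern has limited supporting evidence, so he should check it by dividing each flanking cysteine score by the wild-type score and taking the median, expecting a value below one.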